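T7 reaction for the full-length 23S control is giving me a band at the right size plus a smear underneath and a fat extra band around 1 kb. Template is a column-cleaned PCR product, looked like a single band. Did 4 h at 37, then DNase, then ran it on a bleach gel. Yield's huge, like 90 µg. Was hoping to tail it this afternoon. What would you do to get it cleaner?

I'd gel-purify the full-length band and tail that, since 90 µg leaves plenty of room for losses. My best bet is that the 1 kb band is premature termination in this very structured transcript, and the smear is further early stops plus some breakdown over four hours. Poly(A) polymerase will tail those fragments too, and ordinary columns or LiCl won't remove them.

First, spend 40 minutes checking that they're real, because bleach gels don't fully denature RNA and are easily overloaded. Heat 200 to 300 ng in formamide loading dye at 70 °C for 5 minutes, chill on ice and rerun it beside an RNA ladder. If it collapses to one band, just clean it up and tail it. Run about 200 ng of template too, since a faint short PCR product carrying the promoter can make a lot of RNA.

If the extra band persists, run 20 to 30 µg across several lanes of a fresh, RNase-free 1% agarose gel without bleach. Cut out the 2.9 kb band under blue light and recover it with an RNA gel extraction kit. Even 20% recovery gives you enough to tail this afternoon. Keep the tailing to about 15 to 30 minutes at 37 °C with RNase inhibitor.

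For the next transcription, gel-purify the template if it showed anything extra, or use a linearised plasmid. If it was clean, try 2 hours at 30 °C with RNase inhibitor, alongside 1 hour at 37 °C. Cooler reactions often give more full-length product, and shorter ones limit breakdown. Add EDTA before any heating step, because hot magnesium fragments RNA.

If this is an unmodified control for nanopore sequencing, you can also tail it as it is and filter for full-length alignments afterwards. The fragments mostly just cost you reads, and you only need a few thousand good ones.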